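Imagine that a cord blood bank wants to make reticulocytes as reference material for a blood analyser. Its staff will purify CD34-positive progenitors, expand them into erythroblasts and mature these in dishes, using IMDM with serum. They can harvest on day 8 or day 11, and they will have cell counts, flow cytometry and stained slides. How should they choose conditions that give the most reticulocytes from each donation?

You might be tempted to vary the supplements and put any remaining shortfall down to the donation. That leaves the basal medium untested, and serum does not make bases interchangeable. For erythroblasts from unsorted adult blood mononuclear cells, even with 10% serum or plasma, expect about a quarter enucleated on day 8 in IMDM. In human plasma-like medium, or HPLM, expect over half, and more cells too. Its plasma-like nutrients and salts might explain this, but the responsible components are unknown.

Now, the HPLM recipe also works for cord blood and CD34-derived cells, but an advantage over IMDM isn't established for them. So the bank needs to compare.

First, split one batch of erythroblasts between IMDM and HPLM at the same density.

Second, give both 2% human serum, 500 micrograms per millilitre of holo-transferrin and 3 units per millilitre of erythropoietin. Don't economize further on serum, because enucleation declines below 2%. You can omit insulin and heparin.

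Third, refresh both on days 3 and 6, keeping serum and transferrin. Erythropoietin is needed only for the first three days. Keep any later feeding identical.

Fourth, measure on day 8 and again on day 11. Enucleation is still rising on day 8, so an early lead could just be speed. Count the cells, excluding extruded nuclei under 7 micrometres. Score CD235a-positive, DRAQ5-negative cells as enucleated, and confirm on cytospins.

Fifth, multiply the count by the enucleated fraction. That is the yield, and it matters because a high percentage of very few cells fills no orders. Reference material will also need its own performance checks, since enucleation doesn't prove normal function.

Then decide. If both media do poorly, examine the cells and supplements. If IMDM catches up in yield, HPLM offers only time. If HPLM yields more on the chosen harvest day, confirm with other donations and switch.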